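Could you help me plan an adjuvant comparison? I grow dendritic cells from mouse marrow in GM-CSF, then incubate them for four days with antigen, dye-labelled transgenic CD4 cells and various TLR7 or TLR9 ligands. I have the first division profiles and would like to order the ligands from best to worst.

A quick ranking would mistake suppression for weak stimulation. These ligands induce both nitric oxide and prostaglandin E2, so inhibiting NO synthase alone restores little division. From setup, run solvent, 40 μM L-NMMA, 10 μM indomethacin (a cyclooxygenase inhibitor), and both, dividing each response by its arm's antigen-only control. Report doubly inhibited stimulation beside uninhibited suppression, nitrite and prostaglandin E2. The rescued winner may disappoint in animals, where the less suppressive ligand may do better. Evidence for that link is thin, so confirm in mice around day eleven.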